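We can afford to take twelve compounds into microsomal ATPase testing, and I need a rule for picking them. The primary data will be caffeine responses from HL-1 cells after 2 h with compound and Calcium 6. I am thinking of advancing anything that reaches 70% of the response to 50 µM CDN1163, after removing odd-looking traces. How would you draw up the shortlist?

I would change the benchmark before choosing anything. CDN1163 gives more than a taller response in this system. As its dose rises, half-decay grows from a few seconds toward a minute, so 50 µM is a poor choice for a clean 100%. Your filter for odd traces might even remove the control.

Keep those wells as proof of a responsive plate, and record for 3 min after caffeine. For each candidate dose, divide the rise above baseline by the rise in 0.1% DMSO. Also measure how long the signal takes to lose half its height.

Rank compounds by reproducible, dose-dependent gains over vehicle, then mark which ones also prolong the signal. Leave those in contention, since a lingering signal does not by itself show off-target activity or a false peak.

Avoid a tight potency cutoff too, as cellular and microsomal values can be more than ten times apart. Give your twelve NADH-coupled ATPase slots to the most convincing amplitude hits, including any that decay slowly.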